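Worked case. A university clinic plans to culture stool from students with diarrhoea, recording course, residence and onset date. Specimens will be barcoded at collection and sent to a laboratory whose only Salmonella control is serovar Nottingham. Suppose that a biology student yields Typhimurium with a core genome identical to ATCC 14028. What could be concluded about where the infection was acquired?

Contamination from the diagnostic control is the natural first thought, but that control is a different serovar. What remains is the temptation to read a laboratory pedigree as a route of infection. A much-distributed strain can have descendants in the wider world that still look like their ancestor, possibly because escapes are frequent and brief. Identity then fits several routes.

Here the student's subject suggests a practical class, but the 14028 lineage also occurs in livestock, produce and rivers. Blaming the class could leave a food source undiscovered.

The match does not establish laboratory exposure. Record a provisional case of unresolved source, and find out whether the student's classes actually used the strain before onset. Ask equally about meals, animals and household contacts. Search the full assembly for engineered markers, which indicate laboratory origin, and newly gained natural plasmids or prophages, which favour time outside. Usually neither is present, and attribution must rest on the handling and exposure histories.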